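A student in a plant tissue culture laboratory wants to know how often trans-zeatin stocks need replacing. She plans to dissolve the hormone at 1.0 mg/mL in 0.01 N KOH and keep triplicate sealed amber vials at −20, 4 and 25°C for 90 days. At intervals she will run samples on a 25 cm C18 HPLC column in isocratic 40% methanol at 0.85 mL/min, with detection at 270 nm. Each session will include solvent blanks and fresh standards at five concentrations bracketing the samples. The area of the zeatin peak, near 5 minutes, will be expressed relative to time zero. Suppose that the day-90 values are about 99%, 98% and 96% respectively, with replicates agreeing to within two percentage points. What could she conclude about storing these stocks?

In these vials, zeatin sits at about 4.6 mM in 10 mM KOH, largely as its soluble anion and shielded from light. Its purine ring and side-chain linkage resist hydrolysis in such mild base. Freezing temporarily concentrates it and might precipitate some, but 99% recovery leaves little room for such loss. The few minutes spent in aqueous methanol during analysis are also benign.

The main analytical risk is that a product, particularly the less active cis isomer, could hide within an early peak. However, isomerising this unconjugated double bond generally needs photochemical or catalytic help, so enough conversion to affect dosing is unlikely in amber vials. Side-chain cleavage would give adenine, which should elute earlier and register as zeatin loss. Evaporation could mask degradation, but sealed vials are unlikely to lose the roughly 10% of their volume needed to conceal a meaningful decline.

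She can conclude that these stocks retain about 96% or more of their zeatin for 90 days at all three temperatures, so replacement every three months is adequate. The slight decline at 25°C may be real but is negligible for tissue culture, and 4°C or −20°C is a sensible default. The result does not establish longer storage or stability in culture medium.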